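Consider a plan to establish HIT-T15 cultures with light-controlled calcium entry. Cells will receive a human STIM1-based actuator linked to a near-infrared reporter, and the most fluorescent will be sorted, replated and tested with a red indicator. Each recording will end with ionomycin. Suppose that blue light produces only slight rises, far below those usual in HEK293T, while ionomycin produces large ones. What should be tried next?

Poor dye loading is the familiar explanation for a slight signal, but a large ionomycin response shows that the indicator is working.

The more telling feature is selection for a maximum of one protein whose function requires a second, unselected protein. Cooperating proteins often work best within a range of proportions, and an amount that suits one cell type can overshoot in another.

Here the sorter maximizes actuator, while Orai channels are left to the cell. It is a particular property of HIT-T15 that the response falls at high actuator expression. Too much actuator may hinder a small pool of channels, or leak in darkness may inactivate them or lift resting calcium, but these remain conjectures. The sort has in any case discarded the better responders, and a stricter sort would only make the line seem less usable.

The next attempt should supply the channel too, because many cells then respond whatever their brightness. Place human Orai1 on the actuator's transcript, transfect modestly, and compare with actuator alone in unsorted cells. Plot both the baseline and (F − F0)/F0, taken near 100 seconds, against reporter intensity. If faster responses are needed, use the Drosophila actuator with Drosophila Orai and read near 15 seconds, remembering that its dark activity grows with dose and that mixed human and fly pairs fail. With either pair, confirm that bright cells now respond before sorting again.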